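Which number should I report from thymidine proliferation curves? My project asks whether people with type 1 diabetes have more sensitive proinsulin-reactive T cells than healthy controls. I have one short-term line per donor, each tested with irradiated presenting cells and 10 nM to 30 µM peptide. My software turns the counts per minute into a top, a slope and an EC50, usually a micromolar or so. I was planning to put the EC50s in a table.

Make your main number the lowest peptide concentration that still drives proliferation, and collect lower doses before calculating it. Counts from a donor's line add up the contributions of many clones. A small, highly sensitive subset produces a low shelf at the dilute end, while the majority sets the EC50. Two donors can therefore share a midpoint yet differ greatly in detection limit.

Using equally expanded lines, carry the series down to roughly 0.01 nM, with plenty of wells containing both cell types but no peptide. Write down the cutoff first: a stimulation index of at least 2, meaning raw counts divided by no-peptide counts, also met at the doses just above. Run a Mann–Whitney test on the last positive doses, giving tied ranks to lines that never turn negative. Keep EC50 as a secondary column.

Before crediting avidity, rule out vigor. Twice the proliferation can buy about a twofold lower endpoint, so look for similar backgrounds and a shelf that survives plotting as percent of maximum. This readout is not well established, so confirm any shelf with another aliquot.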